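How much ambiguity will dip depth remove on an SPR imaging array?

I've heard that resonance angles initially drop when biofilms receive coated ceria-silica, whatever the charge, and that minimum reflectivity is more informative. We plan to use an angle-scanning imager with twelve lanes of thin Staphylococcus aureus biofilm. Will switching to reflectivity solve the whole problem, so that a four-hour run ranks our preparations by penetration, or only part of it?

It solves the early detection part, while ranking is something to try after calibration. With day-old ATCC 25923 films and roughly 190 nm particles bearing polyethyleneimine-based coatings, minimum reflectivity rises for cationic particles during the shared eight-hour angle fall. It stays flat for the others. The eventual gain is around 0.3, though you shouldn't count on all of that by four hours. Check that your imager preserves depth changes.

The rise likely reflects particles scattering or absorbing at the base, but restructuring of the film could cause it too. Neither readout sees beyond the bottom 300–400 nm.

For each lane, calculate ΔR = R(t) − R(injection) from unrescaled dips and subtract a particle-free lane's change. Run cationic, anionic and particle-free lanes together, using particles of calibrated brightness, and take hydrated confocal stacks at 3–4 hours. If ΔR follows the amount at the base, try its size and speed for ranking preparations matched in size, composition and concentration.

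Until then, report sustained rises as strong interaction, and follow the angle for 24–48 hours for evidence of accumulation.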